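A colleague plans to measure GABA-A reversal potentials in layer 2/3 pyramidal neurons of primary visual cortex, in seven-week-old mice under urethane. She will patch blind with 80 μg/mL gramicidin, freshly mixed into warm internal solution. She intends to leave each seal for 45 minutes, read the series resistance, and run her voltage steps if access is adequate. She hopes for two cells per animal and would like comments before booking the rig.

Check series resistance 10 minutes after sealing, and replace the pipette if it is still above 100 MΩ. With her mix, successful patches in these cells are already around 50 MΩ by then, so her schedule probably wastes 35 minutes on each failure. The rule comes from practical experience and hasn't been shown to outperform waiting, as slow patches may be dropped or lost before they mature. It is still a workable default. She should monitor from the gigaseal, record once resistance settles below 100 MΩ, and adopt the 10-minute limit.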